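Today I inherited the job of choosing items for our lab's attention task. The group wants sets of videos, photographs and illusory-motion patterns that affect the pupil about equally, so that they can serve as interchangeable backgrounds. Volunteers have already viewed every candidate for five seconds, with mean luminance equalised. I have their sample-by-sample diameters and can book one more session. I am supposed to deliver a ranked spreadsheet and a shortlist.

My ranking will depend most on which part of the trace I score. Two items can finish at the same diameter after moving in opposite directions. From about 350-500 ms, an illusion may constrict the pupil while a photograph dilates it. If I wrote off the opening second or two as light reflex, I would inflate the illusion's score and might declare those items interchangeable.

My main column will therefore be mean diameter from onset to five seconds, minus the prestimulus baseline, calculated identically for all items. I could start where the category curves first separate in pilot data, probably near 350 ms, but leaving the common stretch in barely weakens the differences.

The next column will hold b from diameter = a + b × time, fitted over approximately 400-650 ms and compared within volunteers. An item with a negative slope and a mean near zero is still doing something to the pupil. Shortlisted items must agree on both columns.

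Five seconds is long enough to wash out a transient, so I am committing now to extra means before and after two seconds. I will attach whole traces and note whether the shortlist changes without the first second. I also need raw diameters at plateaus, since items could look alike simply because pupils are approaching 8 mm.

I will use the spare session to investigate any dips. Each illusion gets a twin that looks still, with comparable luminance, colour and shapes, plus contrast and spatial frequency if I can manage it. Once recording ends, everyone will rate each image's motion. Comparing people who do and do not see movement in one image holds its physical properties fixed, though I must confirm that they held their gaze equally well.

There is not much evidence behind these timings or a perceptual explanation. I will check whether our items are brighter than the preceding screen, which could extend reflex constriction, and I cannot assume the reflex ends when the curves part. Dips get labelled stimulus-specific unless the controls support more.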